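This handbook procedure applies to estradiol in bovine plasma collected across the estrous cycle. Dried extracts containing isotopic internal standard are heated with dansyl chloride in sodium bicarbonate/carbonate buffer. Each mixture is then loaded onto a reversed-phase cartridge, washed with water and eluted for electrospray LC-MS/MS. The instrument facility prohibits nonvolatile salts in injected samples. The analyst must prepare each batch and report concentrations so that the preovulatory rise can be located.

1. Check whether buffer salts will reach the source, because that determines whether a replacement base is needed. Here the cartridge wash removes them, so keep the carbonate buffer.
2. Reserve a change of base for procedures that must omit inorganic salts. In those, quinuclidine in acetonitrile should equal the buffer, whereas DMAP sacrifices about a third of the dansyl derivative and over half of the pyridine-3-sulfonyl derivative. That ranking has a narrow evidence base and would need checking against buffer. It is also specific to the reagent, since DMAP works with the activated aryl fluoride MPDNP-F.
3. Dansylate samples, calibrators and controls together in the usual buffer at 60 °C for 15 minutes. The alkaline medium favors the reactive phenolate and neutralizes the HCl produced.
4. Complete the water wash on every cartridge before eluting, because this step satisfies the facility's rule.
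5. Inject the eluates and quantify from internal standard ratios as normal. Report the concentrations once the blanks and controls pass, since these reveal contamination or a faulty batch.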